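The viral protein large T is put into mouse fibroblasts to keep them dividing, partly by restraining the damage-response regulator p53. Yet under severe, sustained DNA damage, these cells switch on p53's targets and stop dividing, probably because the protein is still there to be activated. Passing one test of inactivity, then, doesn't guarantee passing another.

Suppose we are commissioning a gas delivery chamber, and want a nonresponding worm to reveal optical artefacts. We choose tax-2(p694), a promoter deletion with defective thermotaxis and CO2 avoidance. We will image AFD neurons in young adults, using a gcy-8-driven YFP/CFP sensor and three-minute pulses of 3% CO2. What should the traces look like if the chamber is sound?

We are borrowing a zero from one assay for use in another, and a function that is only restricted can reappear when the test changes. Defective behaviour corresponds to the fibroblasts' endless division, and the calcium trace to their damage response. The blank may therefore read high, and we would blame a good chamber for a real signal.

The analogy can't supply the shape of the trace. That has to be known: p694 appears to lose AFD's initial dip, but its late rise is larger than normal. The null, tax-2(ot25), lacks that rise. Why they differ is unresolved, so don't assume that leftover protein explains it.

Nor will swapping alleles give you a blank, since neither abolishes the whole response. Test the chamber with mock switches between identical gases. To learn which signals need TAX-2, image the null alongside p694, and score dip, late rise and removal spike separately. The null weakens gcy-8 expression, so lengthen its exposures and record wild type at those settings too.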